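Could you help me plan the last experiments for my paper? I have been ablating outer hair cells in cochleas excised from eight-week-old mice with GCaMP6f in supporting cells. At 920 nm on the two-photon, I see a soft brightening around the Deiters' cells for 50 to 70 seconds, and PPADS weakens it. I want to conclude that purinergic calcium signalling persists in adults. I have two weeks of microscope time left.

Spend that time on indicator-negative littermates. Damaged epithelium lacking GCaMP can also give a minute of PPADS-sensitive brightening, so your observations fit either explanation. How large it gets is poorly documented.

Use several animals, because it appears only sometimes, and match age, turn, depth, power, gain and lesion size. In both genotypes, ablate fresh sites before and during PPADS, including drug-free pairs for order effects.

Claim calcium if the response follows expressing cells and both its ΔF and its drug-induced drop clearly exceed the negatives. Otherwise, write "a PPADS-sensitive fluorescence increase".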